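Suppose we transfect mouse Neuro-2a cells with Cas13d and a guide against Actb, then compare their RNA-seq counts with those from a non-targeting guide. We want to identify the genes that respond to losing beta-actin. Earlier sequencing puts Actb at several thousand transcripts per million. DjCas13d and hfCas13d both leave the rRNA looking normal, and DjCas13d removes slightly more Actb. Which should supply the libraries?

Binding Actb activates Cas13d, which also cuts bystanders. Non-targeting guides activate nothing. Schematically, therefore:

Measured change = response to Actb loss + bystander effects.

Similar knockdown makes the first term similar for both enzymes. The second grows with target abundance and depends on the enzyme. For DjCas13d it can span hundreds of genes without visible rRNA damage, whereas for hfCas13d it is usually much smaller. It follows that a top-5% transcript like Actb calls for hfCas13d.

Because findings vary across laboratories, check each enzyme for guide-dependent loss of an untargeted fluorescent reporter.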